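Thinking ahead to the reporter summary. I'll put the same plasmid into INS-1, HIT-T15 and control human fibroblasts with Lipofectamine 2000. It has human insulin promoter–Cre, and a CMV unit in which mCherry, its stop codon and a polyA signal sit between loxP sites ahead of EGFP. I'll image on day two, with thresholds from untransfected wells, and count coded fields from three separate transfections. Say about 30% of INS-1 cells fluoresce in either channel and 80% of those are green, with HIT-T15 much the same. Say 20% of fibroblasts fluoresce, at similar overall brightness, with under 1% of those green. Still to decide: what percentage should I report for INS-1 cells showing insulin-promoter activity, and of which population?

I need a denominator of cells that could have reported. A cell expressing the plasmid should be red, green or both, so fluorescence in either channel marks successful transfection. The dark 70% tell me essentially nothing about the promoter. I would count double positives as green, because mCherry protein lingers and some plasmid copies may remain unrecombined.

Could green appear without insulin-promoter activity, through recombination during plasmid preparation, readthrough or leaky Cre? That would have to be common to explain 80%, yet the same plasmid gives under 1% in fibroblasts. Their similar brightness argues against poor delivery hiding that background.

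I also wonder about the switch being irreversible, since brief or weak Cre expression can score, while late starters may still look red on day two. That limits what I can say about promoter strength, but it still gives a fair count of cells that have activated the reporter.

I would report that about 80% of transfected INS-1 cells, defined as mCherry- or EGFP-positive, showed insulin-promoter activity by day two, compared with under 1% of transfected fibroblasts. I would give the 30% transfection efficiency separately. The 24% of all cells that are green mostly reflects limited delivery.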